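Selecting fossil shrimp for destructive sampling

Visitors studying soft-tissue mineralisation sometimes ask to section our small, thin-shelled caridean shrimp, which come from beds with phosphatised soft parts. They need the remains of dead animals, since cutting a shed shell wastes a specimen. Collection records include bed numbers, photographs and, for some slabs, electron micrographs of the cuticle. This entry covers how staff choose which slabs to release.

1. Disregard lamination when selecting. The lobster-based rule can fail in thin shells, whose moults may keep their finest inner layers.

2. Check that shrimp from the relevant bed regularly contain muscle, because otherwise an empty shell could easily be a decayed corpse.

3. Inspect the whole body under visible light and 365 nm ultraviolet. Never select on brightness, since cuticle also luminesces.

4. Verify seemingly empty bodies, as faint muscle can be overlooked. Collect spectra from several areas of about one square millimetre through a 410 nm long-pass filter, divide each by its maximum, and compare with the deposit's muscle and cuticle references.

5. Release only slabs with muscle, which establishes a carcass.

6. Label well-exposed shrimp without the expected muscle as moults. A carapace missing from an otherwise articulated body adds support only with quiet water and swift covering, because exposed corpses lose carapaces too.

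7. Mark the remainder indeterminate and log all evidence. Observations on moult lamination are few and come from prawns, so these records let us test it in our shrimp.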